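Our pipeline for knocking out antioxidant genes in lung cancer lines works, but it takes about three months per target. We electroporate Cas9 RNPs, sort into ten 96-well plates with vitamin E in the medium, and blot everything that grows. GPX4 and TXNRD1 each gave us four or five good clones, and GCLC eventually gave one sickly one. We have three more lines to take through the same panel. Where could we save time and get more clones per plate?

The biggest saving is to measure editing in the pool before sorting, then genotype before blotting. With targets run in parallel, six to eight weeks is realistic for reasonably fast lines.

1. Start with better pools. Compare three guides per gene, or combine two or three in one exon, and sequence at 72 hours. Aim for over 80% editing, since aneuploid lines need every copy hit. Three or four plates should then suffice. Sort by day three to five, before knockouts are outcompeted, and freeze the remainder.

2. Match the rescue to the gene, starting at electroporation. For GPX4, use 1 µM ferrostatin-1 or 0.5 to 1 µM liproxstatin-1, refreshed every two or three days. GCLC knockouts can die largely by apoptosis, which vitamin E won't prevent, and that may explain your one sickly clone. Try freshly dissolved 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, kept on through cloning and routine culture. Glutathione alone can support a few days of growth yet give almost no colonies, and its ethyl ester may not restore intracellular levels. Rescue varies between lines and this recipe may not suit lung cells, so first compare it with vitamin E on your existing clone, counting colonies at days 10 and 17. N-acetylcysteine cannot restore synthesis without GCLC. TXNRD1 knockouts depend on glutathione, so keep them well fed.

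3. Make cloning gentler. Use a 100 µm or larger nozzle at low pressure, a viability dye, and wells containing 50% filtered conditioned medium with 20% serum. Try 5% oxygen if available. Sort one parental plate per new line beforehand to reveal poor cloners, and use limiting dilution or colony picking for those that dislike sorting.

4. Screen while the colonies are small. Split into duplicate plates at two to three weeks, genotype crude lysates by barcoded amplicon sequencing, and blot only clones with every allele disrupted. For GPX4, withdrawing protection from a replica plate quickly flags candidates in dependent lines. Keep the slow colonies, as these are often the knockouts.

5. Skip cloning where you can. A pool with about 90% protein loss is enough for many short assays within two weeks.

If GCLC frameshifts vanish from a pool between days three and fourteen despite supplements, switch that line to inducible CRISPRi or a degron. Rare survivors are likely to have adapted, so check your existing clone by re-expressing GCLC.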